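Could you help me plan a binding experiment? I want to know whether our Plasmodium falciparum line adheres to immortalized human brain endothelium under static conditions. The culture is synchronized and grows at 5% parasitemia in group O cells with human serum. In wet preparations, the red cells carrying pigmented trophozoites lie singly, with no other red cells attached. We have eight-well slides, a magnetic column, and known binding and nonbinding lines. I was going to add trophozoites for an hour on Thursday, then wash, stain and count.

Binding counts arise when mature infected cells display the adhesin PfEMP1, touch endothelial receptors and hold on through a wash. A short assay therefore needs the infected cell's surface to be accessible.

That can fail in rosetting lines, where attached uninfected red cells probably act as a shield. Those lines may need to be added as unpurified rings, cultured overnight and washed by gravity. Your trophozoite-infected cells lie singly, so there is no such shield. Go ahead with the one-hour assay.

1. Seed the endothelium on fibronectin-coated slides by Tuesday, allowing at least 48 hours to exceed 70% confluence.
2. On Thursday, confirm by smear that the parasites are mostly pigmented trophozoites.
3. Suspend your line and both controls at matched parasitemia and hematocrit in your usual binding medium. Your 5% parasitemia at 1% hematocrit is reasonable and needs no magnetic enrichment. Leave out heparin, which can block adhesion.
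4. Add equal volumes to replicate wells and incubate for one hour at 37°C.
5. Remove unbound cells with your usual gentle wash in warm medium, treating every slide identically.
6. Fix in 2% glutaraldehyde for one hour and stain with Giemsa.
7. Count at least ten fields per well at positions chosen beforehand. Divide total bound infected cells by total area in mm², adding fields if the estimate is unstable.

If the positive control binds and your line stays level with the negative control, report no detectable adhesion under these conditions. Counts consistently above background show static binding, although they do not establish sequestration in a patient. Experience with these assays is mixed between laboratories, so check that your controls separate clearly and repeat with an independent culture.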